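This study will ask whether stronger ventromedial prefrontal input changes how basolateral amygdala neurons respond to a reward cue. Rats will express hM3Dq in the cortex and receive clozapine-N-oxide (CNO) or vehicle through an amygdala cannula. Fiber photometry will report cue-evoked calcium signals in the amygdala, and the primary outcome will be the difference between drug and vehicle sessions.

Drug sessions will not automatically be coded as increased input. In rat slices, CNO at these hM3Dq-expressing terminals can reduce evoked excitatory currents by about a third. Findings vary between labs, and the direction in vivo needs checking. Bulk cue responses cannot settle it because they combine many inputs with local inhibition.

Before enrolling the cohort, we will prepare rats expressing channelrhodopsin with or without hM3Dq and interleave their amygdala slices on identical schedules. Light-evoked currents will be recorded for five stable minutes and then in 10 μM CNO. Using the final five drug minutes, we will calculate each cell's change as 100 × (CNO − baseline)/baseline.

Only an increase restricted to the hM3Dq group will qualify as activation. Any shift in controls will prompt vehicle recordings to distinguish rundown from off-target drug action. A flat or falling response will lead us to try optogenetic terminal stimulation, with its own validation.

We will analyze CNO sessions as pathway activation only after establishing a receptor-dependent increase and confirming its direction with evoked responses in vivo.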